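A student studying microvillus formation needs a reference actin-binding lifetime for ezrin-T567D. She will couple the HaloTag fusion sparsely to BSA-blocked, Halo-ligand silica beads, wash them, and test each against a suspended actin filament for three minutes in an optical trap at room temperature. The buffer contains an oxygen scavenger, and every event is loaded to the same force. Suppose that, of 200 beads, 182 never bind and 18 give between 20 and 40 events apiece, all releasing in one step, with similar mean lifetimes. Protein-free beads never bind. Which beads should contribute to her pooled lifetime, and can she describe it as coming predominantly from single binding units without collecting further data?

The active fraction is 18 of 200, or 9%. If functional units land on beads independently, the mean number detectable per bead is −ln(0.91), about 0.094. Roughly 95% of active beads should then carry one unit, leaving about one of the 18 with more. Even on that bead, two randomly placed units would seldom be close enough to reach the filament together.

This estimate could mislead if three minutes were too short to distinguish active beads from empty ones. However, the least active binder gave 20 events, and none gave between 1 and 19, so there is no sign of a population hovering at the detection limit. Some silent beads may carry protein out of the filament's reach, but that protein contributes no events.

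Uneven coupling could instead have produced a few crowded beads. Those would tend to show widely varying event counts, longer attachments or stepwise release. Counts of 20 to 40 fit ordinary counting scatter around 30, whose standard deviation is about 5.5, while lifetimes agree and every release is a single step. One-step release alone would be weak evidence, because a second bond can fail too quickly to resolve, but here it agrees with the occupancy estimate. Discarding the busier beads would therefore lose data without justification.

Protein-free beads never bind, which argues against sticking by the blocked surface, and the common force makes events comparable. The measurements cannot establish whether each unit is a monomer or a small, uniform complex, but the proposed wording makes no such claim.

She should pool all events from all 18 active beads, with the 182 silent beads counting only towards the active fraction. She can confidently describe the lifetime at this force as coming predominantly from single binding units, without collecting further data.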